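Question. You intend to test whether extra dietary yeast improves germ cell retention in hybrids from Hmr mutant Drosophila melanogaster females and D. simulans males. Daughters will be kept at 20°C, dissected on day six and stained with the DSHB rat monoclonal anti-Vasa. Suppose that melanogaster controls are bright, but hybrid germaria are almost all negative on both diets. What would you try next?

Model answer. The control contains one form of the target, whereas the sample can contain two. A detector may work perfectly on the first and report the second as nothing. A short PCR test for papillomavirus integration has this limitation: it registers breaks within its own target, and overlooks viruses broken elsewhere.

The overlooked form here is the paternal protein. Both diets could score near zero regardless of their true occupancy, and a useful treatment might be discarded.

The monoclonal recognises Vasa from melanogaster but not from simulans. These hybrids have only simulans Vasa at detectable levels until after stage 3, so it can miss occupied germaria. I would repeat the experiment with a cross-reactive antibody, first checking it on germaria of each parent species. One rabbit polyclonal works at 1:500 after 30 minutes in 3.7% formaldehyde. Since much real depletion is also expected, I would confirm empty germaria with alpha-spectrin and Traffic jam, then compare the occupied fraction between diets.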